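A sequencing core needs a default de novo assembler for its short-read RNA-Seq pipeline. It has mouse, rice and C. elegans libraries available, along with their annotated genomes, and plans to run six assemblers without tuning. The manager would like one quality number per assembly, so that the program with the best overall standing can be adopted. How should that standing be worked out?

Start from what assemblers do with ambiguous overlaps. Retaining alternative paths preserves genes but repeats sequence, while cutting paths saves sequence but splits genes. Quality thus has at least two dimensions, and one number must weight them. In model animals and plants, RSEM-EVAL's weighting favors completeness despite heavy duplication, and TransRate's favors leanness despite fragmentation. On average they produce nearly inverse standings, so adopting a score largely amounts to adopting an assembler.

It follows that the core should rank each library's assemblies under both, holding the reads and minimum contig length constant. Resolve conflicts by weighing rnaQUAST's count of genes nearly spanned by one contig against duplicated BUSCOs and TransRate's uncovered-base fraction. For annotation and expression customers, try the assembler with the least redundancy among the most complete.

Is that sure to work? Ranking twice does show whether your data are affected, which matters because laboratories get different results and the scores sometimes match. The final selection rule is only worth a try, with no assurance of better downstream analyses. Publish both scores and set the default on recovery and redundancy.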